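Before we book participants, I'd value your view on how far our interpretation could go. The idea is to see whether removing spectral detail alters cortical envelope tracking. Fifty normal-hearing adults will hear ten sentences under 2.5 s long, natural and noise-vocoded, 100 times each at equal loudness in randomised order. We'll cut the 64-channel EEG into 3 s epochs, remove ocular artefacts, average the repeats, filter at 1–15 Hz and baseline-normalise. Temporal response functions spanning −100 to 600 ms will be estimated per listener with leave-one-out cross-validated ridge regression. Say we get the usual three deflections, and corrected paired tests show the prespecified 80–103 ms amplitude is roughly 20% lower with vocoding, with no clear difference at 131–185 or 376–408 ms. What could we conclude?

My first thought is that ridge regression will return a wiggly curve even from noise, and filtering at 1–15 Hz can make those wiggles look like peaks. Could that account for your result? Chance peaks would have to line up in latency and polarity across fifty people, and then differ systematically between conditions in a window you chose beforehand. That is very unlikely. Averaging 100 repeats cuts unrelated noise roughly tenfold, cross-validation limits overfitting, and you would be seeing the familiar auditory sequence. Both conditions also have the same number of trials in randomised order, so background noise and fatigue should affect them alike. Your corrected paired test already deals with the chance variation that remains.

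Then there is what the difference means. The sentences and loudness are matched, and vocoding largely keeps the slow envelope while stripping spectral detail, so the comparison addresses your question. Vocoding changes acoustics and intelligibility together, so I would describe this as an effect of spectral degradation without assigning it to comprehension. For the later windows, give the confidence intervals, since no clear difference still leaves room for a small one.

I'd go ahead and book. With that result, you could conclude that removing spectral detail by vocoding alters cortical envelope tracking in normal-hearing adults, reducing the early response at 80–103 ms by about a fifth, with no clear change in the two later components.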